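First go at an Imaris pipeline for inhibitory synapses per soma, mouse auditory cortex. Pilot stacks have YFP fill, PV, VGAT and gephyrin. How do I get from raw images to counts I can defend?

Count VGAT boutons at the YFP surface and score gephyrin separately, since requiring it can discard real somatic synapses, especially small ones. Evidence on how many is mixed, so check with GABA-A receptor α1 staining.

1. Check for saturation, correct chromatic shift with beads, and deconvolve consistently.
2. Build a YFP Surface for each complete soma, trimming off neurites.
3. Detect Spots with background subtraction, starting near 0.6 µm for VGAT and 0.3 µm for gephyrin, with doubled z diameters.
4. Keep VGAT spots touching the soma. Score them gephyrin-positive if gephyrin lies within about 0.5 µm of both spot and boundary. Classify by PV afterwards, retaining PV-negative inputs.
5. Compare with blind manual counts on ten cells, and estimate chance pairing by shifting one channel.
6. Freeze the settings and batch process blind.

Call these appositions, since some contact neighbouring cells. For synapse counts, require receptor between bouton and soma. Report counts per soma and per area, with mouse as the replicate. Plot counts against depth to catch poor antibody penetration.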